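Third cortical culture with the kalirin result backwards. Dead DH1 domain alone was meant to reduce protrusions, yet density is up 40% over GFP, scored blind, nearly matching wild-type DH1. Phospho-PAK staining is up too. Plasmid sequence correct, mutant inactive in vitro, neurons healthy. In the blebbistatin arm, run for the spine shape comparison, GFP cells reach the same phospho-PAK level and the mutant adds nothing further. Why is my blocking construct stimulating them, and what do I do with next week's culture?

Your dead DH1 is probably releasing endogenous GEFs from myosin II. Myosin II can bind and inhibit Dbl-family GEFs through their DH domains, and a catalytically dead domain can still compete for that binding. Freed kalirin, βPIX or Tiam1 would then drive Rac1 or Cdc42, PAK and protrusions. Blebbistatin also releases these GEFs, which fits it raising phospho-PAK and leaving the mutant nothing to add. This may not hold for every GEF or cell type, so it needs checking for DH1 in your neurons. A dead DH domain is also an unreliable blocker, since the mutations often weaken Rac binding.

The main alternative is that blebbistatin pushes phospho-PAK to a ceiling by a separate route, so next week I'd test that and the GEF dependence. Run GFP, dead DH1 and wild-type DH1, each with vehicle or 50 µM blebbistatin for 30 to 60 minutes, protected from light. Add a few coverslips with constitutively active Rac1. If that stains well above blebbistatin, the assay has headroom and the lack of additivity means something. Keep scoring blind, and plot phospho-PAK against construct expression per cell, which you can try on your existing images now.

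If you have validated knockdowns, add GFP and dead DH1 with βPIX or kalirin depleted for three to four days, targeting kalirin outside DH1. Losing the increase would implicate that GEF, though several may contribute.

The most direct test is to immunoprecipitate myosin IIB and ask whether dead DH1 comes down while endogenous GEFs are lost. Use Neuro-2a cells or virally transduced neurons, because sparse transfection will hide the change. Measure both Cdc42-GTP and Rac1-GTP there, since either can raise phospho-PAK. PAK activity can itself release GEFs from myosin, so check that any displacement persists with dominant negative PAK1. If nothing is displaced, look for other partners in a pulldown of the mutant.

For your original question, retire this construct as a blocker. Use kalirin knockdown with resistant full-length wild-type or GEF-dead kalirin-7 rescue, expressed at low levels to limit the same competition. If neurons are scarce, give that priority. Keep the three cultures' data, as the effect looks real.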